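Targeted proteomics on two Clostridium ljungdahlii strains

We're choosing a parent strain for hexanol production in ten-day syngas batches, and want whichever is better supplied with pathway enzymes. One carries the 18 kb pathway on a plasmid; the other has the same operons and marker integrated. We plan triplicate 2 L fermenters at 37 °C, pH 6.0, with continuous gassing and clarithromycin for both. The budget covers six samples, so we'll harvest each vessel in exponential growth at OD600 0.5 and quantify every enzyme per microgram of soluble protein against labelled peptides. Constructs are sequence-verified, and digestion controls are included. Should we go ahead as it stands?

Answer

Your measurement should be sound as a measurement. Labelled peptides and digestion controls make the same enzyme comparable between strains, and soluble protein is a sensible denominator, since aggregated enzyme contributes little. Three vessels each will miss small differences, but those would hardly decide a parent. Matched gassing and controlled pH also give little reason to expect a bias from substrate supply at such low density.

The harder question is whether the plasmid culture stays the same population for ten days. Sequencing establishes what the construct was at the start, without telling you how many cells keep it. Clostridial shuttle plasmids often segregate imperfectly, and 18 kb of expressed pathway gives cells that lose or trim it an advantage. At OD600 0.5, multiple copies could easily put that strain ahead, while the integrant has fewer copies but passes them to every daughter.

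Clarithromycin looks like the answer to this, and it is more acid-stable than erythromycin, so I would not assume it simply disappears. But macrolides are weak bases that enter cells less effectively at pH 6.0. The usual resistance marker also works by methylating ribosomes, which daughters inherit for a while after losing the plasmid. Once growth slows, a mainly bacteriostatic drug does little to remove those cells, and it never selects for the pathway genes themselves. Selection therefore limits the drift without guaranteeing enzyme supply.

That matters because much of the alcohol formation in this organism comes as growth slows and acids are reduced, well after your harvest. You would be sampling when the plasmid probably looks its best and applying the result to days when copy number, expression and protein turnover may all differ. A reversed ranking is only a risk, but your design could not reveal one.

I would keep the six fermenters and move all six harvests to the production phase, around day seven. I am fairly sure that gives a better basis for choosing, at the same proteomics cost.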